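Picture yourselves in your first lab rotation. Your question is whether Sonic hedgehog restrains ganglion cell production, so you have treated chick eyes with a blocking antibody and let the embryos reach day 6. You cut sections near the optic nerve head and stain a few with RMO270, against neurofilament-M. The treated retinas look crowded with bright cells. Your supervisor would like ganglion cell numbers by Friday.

Before you start clicking, ask who makes that protein. At this age, every kind of retinal neuron makes it on the way to maturity, and the same goes for the RA4 antigen. So more bright cells might simply mean more young neurons. Could you pick only the ones heading for the vitreous? No, because amacrine and horizontal precursors take that road too.

Go back to your spare slides, and choose the same Hamburger–Hamilton stage and central location for both groups. Now put three questions to each cell, wherever it sits in the retinal wall. Does its nucleus have Islet1? Then it's a candidate. Does it have Prox1? Then drop it as a horizontal cell. Does it have choline acetyltransferase? Drop that one too, because by day 6 cholinergic amacrine cells are turning up, and they pass your first two tests.

What remains is your estimate. The support for these markers is largely qualitative, so confirm in both groups that your candidates lack AP2α. And don't carry this rule into day 7, when Islet1 spreads more widely.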